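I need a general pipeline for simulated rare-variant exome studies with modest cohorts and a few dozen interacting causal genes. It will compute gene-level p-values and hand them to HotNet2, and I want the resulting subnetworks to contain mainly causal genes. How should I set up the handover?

Modest cohorts mean my causal genes will often rank high yet miss significance. Demanding FDR < 0.05 would lose them or stop HotNet2 running. I can't rely on a local FDR inflection either, and heating 50 or 100 genes would make my output mostly false. A short, permissive list should give about 50–90% precision, depending on cohort size and assuming the best edge threshold. So I'll take everything under FDR 0.5, fill up to 20 by rank if necessary, heat those with −log p, and zero the rest.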